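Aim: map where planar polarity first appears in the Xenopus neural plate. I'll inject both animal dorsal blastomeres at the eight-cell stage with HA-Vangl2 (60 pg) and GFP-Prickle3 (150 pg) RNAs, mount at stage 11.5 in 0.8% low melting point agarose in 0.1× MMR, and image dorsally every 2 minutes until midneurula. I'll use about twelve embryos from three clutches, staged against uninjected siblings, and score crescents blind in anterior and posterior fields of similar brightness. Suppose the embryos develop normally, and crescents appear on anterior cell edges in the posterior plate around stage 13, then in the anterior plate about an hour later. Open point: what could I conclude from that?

The main question is whether the tagged proteins report the tissue's own polarity. Excess Vangl2 and Prickle3 can disturb polarity or change when crescents become visible. However, these doses are modest, development is normal, and the crescents occupy the anterior edges, as native complexes do. To create a false order, the reporters would have to shift one region by about an hour relative to the other. Both RNAs are present for many hours beforehand, and comparing fields of similar brightness removes the obvious route through unequal expression. A shared shift in apparent onset is more plausible and would leave the order intact.

Visibility could also differ as the curved plate moves, but similarly bright, scorable fields and about thirty frames between onsets make that an unlikely explanation.

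The reasonable conclusion is that planar polarity, as reported by Vangl2–Prickle3 crescents, becomes detectable first in the posterior neural plate around stage 13 and reaches detectable levels anteriorly about an hour later. Stage 13 marks visible asymmetry, which may follow earlier molecular changes. The sequence is consistent with a posterior cue spreading forward, although imaging alone cannot distinguish that from regions maturing on different schedules.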